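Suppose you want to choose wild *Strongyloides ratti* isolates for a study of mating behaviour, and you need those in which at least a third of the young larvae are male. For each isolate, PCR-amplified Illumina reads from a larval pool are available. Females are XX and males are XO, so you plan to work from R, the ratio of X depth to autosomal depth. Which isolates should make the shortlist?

Let m be the male fraction. If every larva contributes equal DNA, the pool holds 1 − m/2 copies of the X per copy of an autosome. Sequencing recovers X DNA with some relative efficiency, b. If both sexes share that efficiency, R = b(1 − m/2), and so m = 2(1 − R/b).

The familiar formula silently sets b to 1. However, single XX infective larvae give around 0.7 in amplified libraries, enough to put a sample with no males on your shortlist. That estimate has a slender basis, and other labs' results are mixed. Since R equals b when m is zero, measure b yourself in known females of the same stage and protocol.

Why would females lack X reads? The likeliest answer is GC bias, plausibly from PCR. Depth varies with GC in these libraries, and the X is about two percentage points lower in GC than the autosomes.

If your females give about 1, shortlist isolates with R at or below 5/6. If they give less, use 5b/6 as a working cutoff, still to be validated in practice.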